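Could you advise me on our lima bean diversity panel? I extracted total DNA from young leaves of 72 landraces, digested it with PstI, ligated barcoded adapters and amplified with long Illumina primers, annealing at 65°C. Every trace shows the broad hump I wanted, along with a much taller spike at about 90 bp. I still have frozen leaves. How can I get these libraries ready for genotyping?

Find the spike's source first, because size alone cannot identify primer dimer. In common bean, a similar product depends on mitochondrial DNA, apparently through partial primer annealing. That evidence covers one species and one library design, so check your lima beans directly.

Take total, nuclear, chloroplast, mitochondrial and lambda DNA, plus water, through your protocol. A spike with lambda or water implicates reagents. If only total and mitochondrial DNA give it, rebuild the libraries, since cleanup cannot undo competition during PCR.

Suspend ground frozen leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to release organelle DNA. Spin at 200 g for 10 minutes and extract only the nuclear pellet.

Provided your primers can anneal at 72°C, discourage partial matches with this program: 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, then 72°C for 5 minutes.

Confirm that the spike has shrunk and the hump remains, then gel-select about 200 to 500 bp.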